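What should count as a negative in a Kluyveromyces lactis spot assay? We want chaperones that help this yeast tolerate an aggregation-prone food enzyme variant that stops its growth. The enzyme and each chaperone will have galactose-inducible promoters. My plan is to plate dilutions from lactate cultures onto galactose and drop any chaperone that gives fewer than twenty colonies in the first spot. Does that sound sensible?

**Best answer:** Replace the fixed cutoff with a comparison against cells carrying the enzyme plus empty vector. When a harmful protein and its suppressor are switched on together at plating, real rescue can show up as just a sprinkling of colonies, as it does in some S. cerevisiae aggregation assays. Whether K. lactis with your enzyme behaves that way is an open question, which a small pilot can address.

Use fresh transformants of the vector and a few chaperones, including a known helper if you have one. Keep one portion of each in lactate and give another 2% galactose overnight. Adjust them to equal density, then plate tenfold series on both galactose and glucose.

Adopt the overnight step if it alone produces even rescue while the vector remains inhibited. Leave it out if direct plating already gives even rescue. If the vector grows well, check enzyme expression before scoring anything.

Keep any chaperone that yields clearly more colonies than its matched vector, even below twenty, then retransform it and verify that the enzyme is still made.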